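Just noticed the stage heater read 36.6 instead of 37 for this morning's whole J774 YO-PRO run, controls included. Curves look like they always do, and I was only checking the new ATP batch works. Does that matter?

No, that doesn't matter. A 0.4 degree difference will barely affect YO-PRO uptake, and your controls ran at the same temperature. The curves look normal, so the new ATP works. Note the 36.6 in your records and go ahead with the batch.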